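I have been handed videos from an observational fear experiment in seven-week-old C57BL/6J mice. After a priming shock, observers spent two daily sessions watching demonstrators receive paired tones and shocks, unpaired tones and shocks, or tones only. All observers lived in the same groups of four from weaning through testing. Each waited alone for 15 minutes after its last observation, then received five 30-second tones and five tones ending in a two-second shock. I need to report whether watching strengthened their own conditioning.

The step that matters most is to compare the paired observers with their controls on the right trials, and I can do that with these videos as they stand.

I would hesitate if the observers had lived alone before or between sessions. In this strain, isolation starting just a day before observation can weaken later fear acquisition, so a small boost could reflect housing. These mice stayed with their usual groups throughout. Their 15 minutes alone is the ordinary holding period before testing, so I have no housing effect to account for and no reason to request another cohort.

1. I will have the videos coded so that I score immobility without knowing what each mouse watched.
2. I will score all 30 seconds of each tone-only trial and the 28 seconds before the shock on each pairing.
3. I will calculate percent freezing as 100 times the seconds immobile divided by the seconds scored.
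4. I will average trials 1–6 for each mouse as socially acquired fear. Trial 6 belongs here because its scoring window closes before the first paired shock.
5. I will average trials 7–10 as direct acquisition, which is the outcome I was asked about.
6. I will subtract the tone-only control mean from the paired mean and give a confidence interval, allowing for shared cages in the model.
7. I will also compare paired with unpaired observers, because witnessing distress can raise freezing without teaching anything about the tone.
8. I will plot freezing by trial to see whether a ceiling is compressing the differences.

If the paired observers exceed both controls on trials 7–10, I will report that watching the pairings strengthened their own conditioning.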